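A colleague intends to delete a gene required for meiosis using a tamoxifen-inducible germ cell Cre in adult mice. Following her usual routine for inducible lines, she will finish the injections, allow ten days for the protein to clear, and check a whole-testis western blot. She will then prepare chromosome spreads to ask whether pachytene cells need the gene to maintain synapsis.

A spread samples only the cells that are alive at harvest, and losing a needed protein can quickly remove a spermatocyte from that pool. When Ddx4-CreERT2 deletes Hnrnpa2b1, most spermatocytes are protein-negative two days after dosing, and deficient cells die by apoptosis. By the sixth day, late pachytene has virtually emptied and most remaining pachytene cells stain positive. Either deficient precursors stall in zygotene and leave pachytene to undeleted cells, or the positive cells are deleted but still retain protein.

Her ten-day wait thus risks scoring synapsis in cells that have the protein. The blot would not warn her, since cell loss and depletion both weaken the band.

Her gene need not share the day 2 optimum of Hnrnpa2b1. She should section two or three knockouts and tamoxifen-treated controls on days 0, 2, 4 and 6, stain for her protein, SYCP3 and H1t, and stage tubules with peanut agglutinin. She should then count pachytene cells per tubule, score protein loss by stage, and schedule spreads for the earliest day offering plenty of pachytene cells, most of them depleted.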